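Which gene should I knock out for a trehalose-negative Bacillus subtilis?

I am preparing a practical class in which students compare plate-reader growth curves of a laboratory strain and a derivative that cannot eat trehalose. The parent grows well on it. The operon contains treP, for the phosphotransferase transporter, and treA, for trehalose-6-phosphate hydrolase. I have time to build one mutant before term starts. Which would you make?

Most people would remove treP, reasoning that a sugar kept outside cannot be eaten. But phosphotransferase systems overlap in specificity, and a second importer could keep feeding TreA. Whether that happens in your strain needs testing. With one attempt, I would delete treA in frame, after checking the genome for a likely substitute enzyme. That blocks the pathway whichever system delivers the sugar phosphate.

Give washed cells trehalose as their only carbon source for about 72 hours, with parent and no-carbon controls. An overnight reading can miss slow use.

The enzyme mutant may be inhibited by sugar phosphate it cannot clear, so measure that separately. For each strain, divide the area under its growth curve in broth plus trehalose by the area in plain broth. Allowing for replicate scatter, a mutant value near one suggests a clean block, a higher value suggests continued use, and a lower value means inhibition. If it is low, titrate toward a dose that helps the parent and spares the mutant. Finally, confirm normal growth on glucose and rescue by complementation.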